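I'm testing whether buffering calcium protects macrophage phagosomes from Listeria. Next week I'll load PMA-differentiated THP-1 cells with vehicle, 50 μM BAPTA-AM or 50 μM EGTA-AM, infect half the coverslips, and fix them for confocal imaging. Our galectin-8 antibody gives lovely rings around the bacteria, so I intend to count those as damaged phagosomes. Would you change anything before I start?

Add galectin-3 and make it your damage marker. Galectin-8 can need local Ca²⁺ leakage to reach a damaged membrane, so BAPTA-AM could remove your rings without protecting anything. Galectin-3 is still recruited under chelation.

It favours extensive damage, so first find a time giving a clear, unsaturated vehicle response. Segment the channels independently, then compare infected minus uninfected galectin-3 counts per cell across treatments within each experiment. Keep galectin-8 as a separate response. If only galectin-8 drops, suspect failed recruitment. If both drop, verify protection by measuring release of preloaded dextran.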